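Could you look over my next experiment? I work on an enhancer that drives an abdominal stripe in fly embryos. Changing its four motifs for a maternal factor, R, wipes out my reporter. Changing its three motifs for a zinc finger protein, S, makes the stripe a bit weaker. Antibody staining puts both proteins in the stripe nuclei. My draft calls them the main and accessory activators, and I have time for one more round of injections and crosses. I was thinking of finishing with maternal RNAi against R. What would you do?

Use those injections for a reporter with all seven motifs mutated, and take both labels out of the draft until you see it. R could be keeping S from silencing the enhancer. In that case, S motifs would seem nearly dispensable, or even mildly helpful, as long as the R motifs were there. RNAi won't settle this, because you expect to lose the stripe whether R activates or protects.

Before ordering the DNA, compare every substitution with known footprints and predicted sites. If the stripe later returns wider than normal, suspect that you hit another repressor's site.

Process the new line alongside your three existing ones in a single staining batch. Measure each stripe individually relative to a co-stained reference transcript. Setting each embryo's brightest signal to one would erase the differences you need.

Then ask what losing S motifs does in each background, by taking S mutant minus wild type and double minus R mutant. Your first difference appears slightly negative, which is weak evidence, as such dips can change with fragment boundaries. If the second is clearly positive, infer counter-repression. Your figure should then show S barring the enhancer and R barring that repression, although R may activate as well. Should both differences prove positive, S is a conventional repressor working against R. If the double stays blank, activation by R is reasonable, with the caveat that you tested only one candidate repressor.

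Use your crosses to express S ventrally with all four reporters. Collect around 10 to 25 embryos per group, including controls without ectopic S. Calculate exposed minus unexposed normalized stripe peak within each embryo, then compare with controls by a rank test. Protection predicts that S represses once R motifs are gone and stops when its own motifs go too. Any response remaining without S motifs is probably indirect.

Even with a clean rescue, write "the R motifs" until you have separate evidence for which protein acts there. This arrangement has limited experimental precedent, and rescue won't tell you its mechanism.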